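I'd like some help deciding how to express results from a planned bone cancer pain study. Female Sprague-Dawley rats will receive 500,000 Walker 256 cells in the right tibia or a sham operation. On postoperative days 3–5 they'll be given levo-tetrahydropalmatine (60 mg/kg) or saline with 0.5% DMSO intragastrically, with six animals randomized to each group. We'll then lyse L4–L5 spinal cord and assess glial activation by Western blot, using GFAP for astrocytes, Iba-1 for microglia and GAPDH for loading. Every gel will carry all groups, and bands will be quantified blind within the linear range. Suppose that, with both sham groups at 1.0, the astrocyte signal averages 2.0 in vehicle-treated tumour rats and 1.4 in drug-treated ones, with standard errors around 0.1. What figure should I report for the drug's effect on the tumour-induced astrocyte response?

The tumour-induced response is the part above sham, so it is 1.0 with vehicle and 0.4 with the drug. Before turning that into a percentage, it helps to consider what the astrocytes experience.

They receive sustained input from the injured tibia and respond over hours to days by enlarging and accumulating GFAP. During dosing they also experience the drug's effects, including sedation, and the rat is handled and gavaged. Your sham groups share those experiences and both sit at 1.0, so there is no sign that the drug simply lowers baseline GFAP. At collection, the cells face a few minutes of anaesthesia and ischaemia. That can change phosphorylation quickly, but GFAP is a long-lived filament protein, and a prompt, cold dissection should preserve its abundance. Handling would have to remove about 30% of the signal selectively in treated tumour rats to explain your result, which is implausible.

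I also considered whether GFAP alone could misrepresent activation. An astrocyte can change its cytokine release or glutamate uptake without a matching change in GFAP. That would matter if you claimed that all astrocyte functions had recovered by the same amount. Here, though, GFAP is your stated measure and it doubles with the tumour, so it is responding as intended. Naming the marker in your result is enough.

I would report that levo-tetrahydropalmatine reduced the tumour-induced increase in spinal GFAP by about 60%, calculated as (2.0 − 1.4)/(2.0 − 1.0). If all four means have standard errors near 0.1, that estimate has a standard error of roughly 15 percentage points and a rough 95% interval of 30–90%. Give the four group means alongside it, and test the tumour-by-drug interaction. The 30% figure from 0.6/2.0 describes the fall in total GFAP signal, including the normal baseline, so 60% is the one that answers your question.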